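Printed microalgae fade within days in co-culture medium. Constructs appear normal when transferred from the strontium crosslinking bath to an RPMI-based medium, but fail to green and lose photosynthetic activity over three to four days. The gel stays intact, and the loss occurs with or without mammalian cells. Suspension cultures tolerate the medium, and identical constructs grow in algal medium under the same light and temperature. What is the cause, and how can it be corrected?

The leading suspect is direct transfer from the strontium bath into RPMI-based medium, which can slowly kill printed algae even when suspensions tolerate it. Immediately after crosslinking, submerge constructs in TRIS-phosphate algal medium for five minutes, then move them into co-culture medium. A quick rinse helps little. The soak protects Scenedesmus, but the mechanism is unknown, so confirm it for your strain and do not assume saline can replace it.

The next possibility is high pH within the construct. Photosynthesis makes an unstirred gel more alkaline than a suspension, especially in bicarbonate medium without added CO2. Use 5% CO2, thinner strands and fewer algae. Microbes carried in the ink could also flourish only in the richer medium, so examine a crushed construct and review ink sterilisation if any appear.

For diagnosis, compare soaked and unsoaked constructs in co-culture medium with constructs kept in algal medium. Record pH and photosynthetic yield, allowing four to seven days for soaked algae to catch up. Failure despite soaking favours pH, contamination or strontium sensitivity. Test the last using suspensions with and without 5 mM strontium chloride. If only the spiked suspension declines, crosslink for ten minutes in 100 mM calcium chloride and soak likewise, accepting a somewhat less durable gel.

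If the loss persists, preculture constructs in algal medium for several days and introduce RPMI stepwise. Omit streptomycin throughout, because it inhibits chloroplast protein synthesis.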